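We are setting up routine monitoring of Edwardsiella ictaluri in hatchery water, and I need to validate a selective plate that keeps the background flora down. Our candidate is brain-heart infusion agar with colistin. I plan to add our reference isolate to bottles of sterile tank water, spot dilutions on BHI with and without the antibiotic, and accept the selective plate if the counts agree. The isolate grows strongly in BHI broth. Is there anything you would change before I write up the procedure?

Your reference plate is plain BHI agar, and E. ictaluri may fail on that too. Despite growing well in the broth, it can form patches on the agar instead of single colonies. The probable cause is peroxide in the medium, which crowded cells remove together but scattered cells cannot withstand. Your two plates could agree perfectly while both miss the sparse cells that water monitoring needs to detect.

I would revise the validation as follows.

1. Make both media with catalase. Cool the autoclaved base to 45–50 °C to protect the enzyme, then add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL. A litre needs 100,000 units, or 25 mg of a 4,000 U/mg lot.
2. Divide the batch and add colistin to one half. Mix gently, pour without delay, and keep the plates refrigerated away from light.
3. Spot a pure tenfold series on nonselective catalase agar and on plain BHI. Counts should drop about tenfold per step, whereas a patch followed by a blank spot suggests failure. If you see that with catalase, confirm that the enzyme bubbles in hydrogen peroxide and pour again.
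4. Prepare water samples from at least three independent cultures, and spot the same dilutions on both catalase media. Incubate at 30 °C, inspect the next day and at 48 hours, and adopt a reading time when numbers are steady.
5. Count separate colonies only. Multiply the mean per spot by the dilution factor and divide by the spot volume in millilitres to get CFU/mL.
6. Calculate percentage recovery as 100 times the selective result divided by the nonselective catalase result. Base your acceptance decision on this figure.

Support for the supplement is a practical observation in a single strain, with neither dose nor mechanism tested. Since hatchery isolates may differ from your reference, I would keep it in the routine plates too.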